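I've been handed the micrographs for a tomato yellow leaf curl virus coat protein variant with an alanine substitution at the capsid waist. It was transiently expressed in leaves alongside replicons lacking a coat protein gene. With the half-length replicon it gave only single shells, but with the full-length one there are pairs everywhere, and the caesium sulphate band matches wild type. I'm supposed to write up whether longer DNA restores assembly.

Before I write "rescue", I need to see how those pairs join. With full-length DNA, a protein unable to build the geminate interface can still make plenty of doubles, two adjacent isometric shells that band normally. I'll score coded images beside wild type, accepting as geminate (G) only pairs with a straight line across their full width. Two rounded outlines make a double (D), and lone shells are singles (I). Then I'll compare G/(G + D + I) and G/(G + D). Until then, my draft says "paired particles".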